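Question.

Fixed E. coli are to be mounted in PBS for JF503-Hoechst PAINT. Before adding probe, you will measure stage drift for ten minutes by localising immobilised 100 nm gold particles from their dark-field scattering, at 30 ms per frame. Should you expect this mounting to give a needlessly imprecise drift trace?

Model answer. No. Localising spots in a default medium does invite the question, since a fluorophore's output can depend on the solution around it, probably through changes in its local environment. Rhodamine–Hoechst probes, for example, need no switching buffer, yet are brighter in Tris with cysteamine than in PBS, with similar binding times. For JF503-Hoechst, precision improves from about 18 to 12 nm.

That benefit requires a fluorescing dye, however, and this measurement has none. The gold is seen by scattered light, and the probe has yet to be added. Expect a trace whose precision is set by the scattered photons collected and by the background. Record it in PBS as planned, fitting the particles in each frame and averaging their displacements.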